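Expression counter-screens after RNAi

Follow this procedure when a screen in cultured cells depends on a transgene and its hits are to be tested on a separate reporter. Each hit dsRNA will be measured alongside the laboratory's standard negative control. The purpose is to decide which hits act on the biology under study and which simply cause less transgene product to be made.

1. Establish what you need to conclude. The standard control suffices for ranking within a plate or rejecting hits far below it. Calling expression unchanged requires more, because the control can itself lower the reporter, and a matching hit is then equally low. This occurs in Drosophila cultures given roughly 100 nM dsRNA and scored for percent positive with inducible EGFP. Its extent elsewhere is unknown, so continue unless your control is validated in your assay.

2. Write down an acceptable difference from untreated cells, so that the results do not shape your standard.

3. Prepare an unrelated dsRNA without predicted off-targets exactly as you prepare the control. It distinguishes a problem with one reagent from a response to dsRNA generally.

4. Plate both dsRNAs at the screening dose beside untreated and buffer-only cells, with identical induction. This is the essential step, because a control normalised to itself always looks normal.

5. Measure the percentage of positive cells and their individual intensities in three independent runs. The percentage alone can miss dimming.

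6. Retain the control if both dsRNAs fall well inside the acceptable difference, as there is no meaningful bias.

7. If both are comparably low, test a reduced dose and keep the baseline dose-matched. Using untreated cells instead could eliminate true hits for an effect common to all dsRNA. If buffer also lowers the signal, review cell handling.

8. If only the standard control is low, replace it with a dsRNA having no predicted 19-nucleotide matches to host transcripts, such as the one that passed. The pattern identifies the faulty reagent, while off-target silencing remains only a candidate explanation.

9. After replacement, repeat the reporter and phenotype assays for all retained hits, since they were judged against the old baseline. This remedy has seen practical use but no side-by-side evaluation. Advance the hits that pass both assays against the new control.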